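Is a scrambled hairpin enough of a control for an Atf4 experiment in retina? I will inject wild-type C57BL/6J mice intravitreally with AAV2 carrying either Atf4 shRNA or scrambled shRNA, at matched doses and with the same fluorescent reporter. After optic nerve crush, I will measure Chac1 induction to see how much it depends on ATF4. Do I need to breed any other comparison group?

The scrambled group is the right control, and you have nothing extra to breed.

An additional genotype matters when the supposed controls carry an engineered allele that might already impair the gene. For example, mice homozygous for the Atf4 floxed allele MGI:4360510 have, in at least one colony, no detectable ATF4 induction in injured dorsal root ganglia despite carrying no Cre. Anyone using that line should assume deficiency and compare the induced protein with true wild types.

Your animals are already wild type. Both groups begin with an unmodified Atf4 locus, and the scrambled vector accounts for the injection, viral load and hairpin expression. The concern about floxed controls does not apply.

AAV2-delivered Atf4 shRNA does reduce Chac1 induction after optic nerve crush. Transduction varies, and suppression is partial even where it is good, so use your reporter to compare similarly transduced regions and do not read leftover Chac1 as proof of ATF4 independence. Go ahead with Atf4 shRNA versus scrambled shRNA as planned.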